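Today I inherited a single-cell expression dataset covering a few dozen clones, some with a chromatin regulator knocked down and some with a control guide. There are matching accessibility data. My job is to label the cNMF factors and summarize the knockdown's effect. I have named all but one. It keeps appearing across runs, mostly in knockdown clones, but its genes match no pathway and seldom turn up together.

I am tempted to write "residual," but if each cell derepresses different genes, I would be deleting the phenotype. I need to know whether high-usage cells are unusually dissimilar and whether high-usage clones spread further around their centroids. I will shuffle each gene across cells, refit at the same rank, and compare both measures with those null factors. Then I will match depth, check within knockdowns, and seek support from ATAC entropy. Only agreement justifies calling it a variability axis. In another line, I should look for the same behavior, even with different genes.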